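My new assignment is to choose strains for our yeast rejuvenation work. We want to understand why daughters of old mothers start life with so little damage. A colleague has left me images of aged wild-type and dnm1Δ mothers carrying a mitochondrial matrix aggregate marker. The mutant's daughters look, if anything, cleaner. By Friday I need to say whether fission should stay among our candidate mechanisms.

Before dropping it, I should ask what else the deletion changes. Fusion carries on, producing nets where aggregates accumulate, and that could keep daughters clean even if fission normally helps. So dnm1Δ becomes my shape control. From it I will make dnm1Δ fzo1Δ, the tubular strain for the real test, and dnm1Δ mgm1Δ, whose presumably interrupted matrix should curb leftover clustering. If foci merge more slowly and reach more daughters than in wild type, fission stays a candidate, together with fusion. I cannot assume this holds in old mothers, so I will verify their tubules directly.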